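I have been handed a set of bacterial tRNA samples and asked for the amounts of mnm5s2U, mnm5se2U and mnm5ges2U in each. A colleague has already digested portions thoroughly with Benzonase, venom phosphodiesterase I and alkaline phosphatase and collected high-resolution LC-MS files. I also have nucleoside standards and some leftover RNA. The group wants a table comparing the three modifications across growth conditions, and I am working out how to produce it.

Normally I would integrate one ion per nucleoside and read it against a standard, but that could undercount all three targets. Besides leaving a stubborn dinucleotide with the adjacent uridine, these enzymes can release each as an unidentified product 154 Da above the nucleoside. Cleaving the dinucleotide seems to feed that product, so a tiny dinucleotide peak should not reassure me. Nor should a well-recovered spike, which never has to be cut out of RNA.

My first job is to expand the ion list. In the order free, heavier product and dinucleotide, I need protonated ions at 304.096, about 458.1 and 610.121 for mnm5s2U; 352.041, about 506.0 and 658.066 for mnm5se2U; and 440.221, about 594.2 and 746.247 for mnm5ges2U. For negative-mode files I will take off 2.015.

Retention may differ, so I will search from injection to wash. Only the nominal 154 shift is known, which means starting at ±0.2 and tightening around whatever mass I measure. I will accept a peak if its isotopes fit, it gives modified-base fragments, and it is missing from a blank containing only enzymes.

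For each target, my total is A(free)/R(free) + A(+154)/R(+154) + A(dinucleotide)/R(dinucleotide), where A is area and R is response factor. My standards supply only the first R. If I use it throughout, I must call the result semiquantitative.

With the leftover RNA, I will try several enzyme doses and incubation times to see whether the total stays level while the proportions move. Digesting a known quantity of modified oligonucleotide would test recovery best.

These checks matter because the evidence for the product is thin and qualitative, and supports no standard correction. Should the extra forms prove negligible, I will calibrate as usual. Should they be large and impossible to calibrate, I can validate a different digestion, tabulate the free nucleosides as lower bounds, or list the modifications simply as detected.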